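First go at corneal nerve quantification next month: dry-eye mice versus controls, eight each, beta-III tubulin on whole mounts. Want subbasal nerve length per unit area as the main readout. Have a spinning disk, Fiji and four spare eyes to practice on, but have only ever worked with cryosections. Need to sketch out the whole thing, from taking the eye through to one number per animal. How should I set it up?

I'd image fixed positions on flat mounts, trace the subbasal nerves and average to one value per mouse. Enucleate promptly without touching the cornea, since dry-eye epithelium is fragile. Fix in 4% PFA for an hour at room temperature, cut around just behind the limbus, and remove the lens and iris.

Block for two hours in PBS with 1% Triton and 5% serum. Incubate in rabbit anti-beta-III tubulin, starting at 1:500, for two to three days at 4°C, then secondary and DAPI overnight, with several hour-long washes after each. Make four radial cuts and mount epithelium towards the coverslip.

At 20x, take stacks in 1 µm steps from one central and four peripheral fields, positioned consistently relative to the whorl. Project only the slices at the base of the epithelium, as stromal nerves and superficial terminals inflate the length.

Trace blind in Fiji with SNT or NeuronJ, divide length by field area, and average the fields in mm/mm², giving eight values per group. Keep central and peripheral values too. Tubeness filtering and skeletonising is faster, provided it matches several hand tracings.

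Use two spare eyes to practise dissection and two for the full run. If the centre stains faintly, lengthen the primary incubation, because poor penetration mimics nerve loss. Stain both groups together.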